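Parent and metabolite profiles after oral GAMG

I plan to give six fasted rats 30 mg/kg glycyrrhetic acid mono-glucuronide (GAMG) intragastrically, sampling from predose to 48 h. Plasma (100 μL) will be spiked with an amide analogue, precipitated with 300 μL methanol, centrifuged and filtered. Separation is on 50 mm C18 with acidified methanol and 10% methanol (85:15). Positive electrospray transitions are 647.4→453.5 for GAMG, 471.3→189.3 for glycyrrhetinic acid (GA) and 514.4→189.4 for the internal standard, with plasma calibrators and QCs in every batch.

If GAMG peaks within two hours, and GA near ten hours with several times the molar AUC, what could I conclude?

I'll start with the amounts. A dose of 30 mg/kg is about 46 μmol/kg, or roughly 12 μmol in a 250 g rat. Gut contents take a few hours to reach the caecum, where bacterial glucuronidase should have ample time to cleave that much. Early absorption of some intact GAMG, followed by a larger wave of the more permeable GA, fits those rates.

Could the instrument be making the GA? GAMG can lose its 176 Da sugar residue in the source to give m/z 471, and a short column at about 86% methanol offers limited separation. But any false GA would follow the parent and peak within two hours. To explain a ten-hour maximum, it would have to grow while its source was disappearing. It could inflate the earliest GA points if the compounds coelute, which a GAMG-only injection would show, but even a 10% contribution would be small beside an AUC several times the parent's. Hydrolysis in the tube fails as an explanation for the same reason.

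I also wonder about running short of blood. A dozen draws of 0.25 mL remove roughly 3 mL from about 16 mL. That warrants small draws and fluid replacement, but dilution of perhaps 10–20% cannot create a severalfold difference between analytes measured in the same samples.

I would conclude that some GAMG is absorbed intact and quickly, while GA appears later and dominates total plasma exposure of the two. The delay is consistent with bacterial hydrolysis in the lower gut, possibly including GAMG returned in bile, although plasma profiles alone cannot locate the conversion. I would report the molar AUC ratio as relative exposure. It does not give the fraction converted or the bioavailability, because each AUC also depends on that compound's clearance, which would require intravenous dosing to establish.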